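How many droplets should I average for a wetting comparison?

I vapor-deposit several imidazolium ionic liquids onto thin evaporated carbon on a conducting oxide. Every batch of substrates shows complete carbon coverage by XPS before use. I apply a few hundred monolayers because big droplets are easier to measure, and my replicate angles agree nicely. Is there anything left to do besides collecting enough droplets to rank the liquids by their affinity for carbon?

Yes, you need to inspect the coating after dosing. These liquids can push thin evaporated carbon aside or lift it, so a substrate that passed XPS may now have oxide showing. Every replicate would share that problem, and averaging cannot remove it.

As a rough guide, expect 20 nm of carbon on indium tin oxide to open by about 200 monolayers with bistriflimide salts, and by half that with a short-chain triflate. Your convenient dose is therefore suspect. I would proceed this way.

1. Give each liquid a series of 25, 50, 100, 150, and 200 monolayers. Convert thickness using h = [M/(N_A ρ)]^(1/3), where M is molar mass, N_A is Avogadro's constant, and ρ is density. This gives about 0.7–0.8 nm per monolayer. Include separate bare supports, and save undosed pieces of both kinds.

2. Before fitting anything, zoom to 20,000–100,000× in the SEM. Between droplets, watch for oxide grain texture, pulled-back carbon, and very small droplets beside large ones. Look inside pinholes even when the film seems continuous.

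3. Test doubtful spots for AFM steps about as deep as the coating. Oxide peaks returning in XPS strengthen the case, but liquid can conceal them.

4. Leave out damaged patches and coating borders, which liquid can undercut. Neighboring bare oxide makes a poor control because its droplets can be enlarged.

5. Rank the liquids at a common dose that leaves all the coatings intact, trying 50–100 monolayers first. Until then, label angles from damaged samples as apparent and postpone adhesion calculations.

6. Review roughness and the full progression. Droplets that follow a continuous film may sit on a wetting layer, so beading need not mean low affinity.

Damage probably shifts results toward those for the oxide, by an unmeasured amount. The evidence is largely qualitative microscopy, so find the limit for your own materials.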